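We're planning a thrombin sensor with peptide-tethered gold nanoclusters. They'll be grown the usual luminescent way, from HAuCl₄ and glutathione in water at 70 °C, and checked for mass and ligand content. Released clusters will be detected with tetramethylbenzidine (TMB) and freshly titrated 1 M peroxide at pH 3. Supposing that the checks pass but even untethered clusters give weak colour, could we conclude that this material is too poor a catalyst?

Stale peroxide would be most people's first suspect, but your titration excludes it. The difficulty lies in letting one preparation, designed for another use, speak for a whole material. Particles of much the same composition can react very differently depending on how they formed, so confirming their identity doesn't establish their potential.

Your clusters would form at about pH 2. Weak colour would show only that acid-grown clusters are slow, and abandoning the sensor could mean throwing away a workable design.

The same ingredients heated at pH 10 yield clusters roughly 30 times as active, possibly through a change in gold oxidation state. Mass and ligand content won't distinguish them. At a gold-to-glutathione ratio of 1:1.5, add seven equivalents of NaOH per gold before heating, verify the pH, and give it 24 hours. Compare with an unadjusted batch at equal gold, keeping your acidic readout. For the sensor, heat the crude alkaline product another 12 hours with about 0.5 mM cysteine-terminated peptide before purifying, and budget for a severalfold signal gain, smaller than that of the free clusters.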